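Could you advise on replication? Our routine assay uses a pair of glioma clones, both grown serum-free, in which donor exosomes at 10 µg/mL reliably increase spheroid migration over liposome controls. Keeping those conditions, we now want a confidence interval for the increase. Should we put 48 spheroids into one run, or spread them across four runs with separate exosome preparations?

Contaminating serum vesicles are the usual worry, but neither clone sees serum. More relevant is that you're giving cells something they also secrete. That can hide an effect, provided the existing supply leaves little capacity to respond. It is probably why some glioma spheroids ignore donor exosomes until their own release is reduced with GW4869, and extra replicates would be a poor cure for it.

Your pairing, however, responds to simple addition under these very conditions. There is evidently room to respond, so you need no inhibitor groups.

Choose four independent runs, each with six treated and six control spheroids. Normalise each migrated area to time zero, take the treated-minus-control difference within each run, and calculate your interval from those four differences.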